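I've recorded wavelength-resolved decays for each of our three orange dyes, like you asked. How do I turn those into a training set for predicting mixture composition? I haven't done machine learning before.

Make synthetic mixtures by adding your single-dye measurements in known proportions. This works because signals add in dilute solutions of noninteracting dyes, so keep absorbance below about 0.1 and use the same solvent throughout.

1. Give every measurement the same wavelength and time bins, align the excitation times and subtract the background.
2. Divide each dye's matrix by its total counts to make a template. Ideally, record three to five repeats with a million photons each, reserving one repeat for testing.
3. Draw three fractions summing to one with NumPy's Dirichlet sampler, with all parameters set to 1. Include some pure dyes and pairs.
4. Sum the weighted templates, scale to a realistic photon count, and add typical background and small timing shifts.
5. Apply Poisson noise, then subtract background and normalise exactly as you will for real samples. If the spectra are similar but the lifetimes differ, drop a fixed set of dim, noisy wavelength channels and divide each remaining decay by its own peak. Otherwise, scale the whole matrix. Per-channel scaling stops the model relying on small spectral differences that real mixtures may not reproduce.
6. Generate about 20,000 examples, each a flattened matrix labelled with its three fractions.

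Start with ridge regression in scikit-learn, and compare it with non-negative least squares on the templates, which needs no training but can also mistake spectral mismatch for composition. Try a small neural network only if both fall short.

Your predictions will be shares of detected photons. For mole fractions, divide each by that dye's counts per second per micromolar under identical settings, then renormalise. Finally, test five to ten pipetted mixtures, because synthetic tests will flatter the model. Per-channel scaling won't always win, so try both normalisations on these.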